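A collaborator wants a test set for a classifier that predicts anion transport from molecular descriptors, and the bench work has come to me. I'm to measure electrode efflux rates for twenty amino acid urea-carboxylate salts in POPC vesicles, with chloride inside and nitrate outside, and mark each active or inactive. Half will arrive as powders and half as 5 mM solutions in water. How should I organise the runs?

The inactive labels need the most care. In this assay the leucine and phenylalanine members are modest transporters when added in DMSO, yet the account for plain water is that they show no significant activity. If I use the solutions as they come and put the powders in DMSO, my labels could partly encode how the samples were shipped.

So I want solid for all twenty. I'll make 5 mM DMSO stocks, dose first at 10 mol% against lipid, and go higher by volume, with a solvent-only trace to subtract at each level.

I also want local evidence, given the mixed results from different labs. One salt with a convincing DMSO signal will go into a single vesicle batch from DMSO, water and 95:5 water/ethanol, all at 5 mM and the same dose. That makes nine runs for triplicates, plus blanks, after looking over the vials for residue.

The spreadsheet gets columns for stock solvent and concentration. I'll request the missing powders today, and leave any water-only negative unlabelled until I've rerun it from DMSO.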